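Calcium imaging with inhibitors is meant to reveal where a neuron's calcium rise comes from. I read that two inhibitors can both point to internal stores while missing entry from outside, probably because both are assessed in cell bodies and the entry channels cluster on branches.

Optical eye scans have a comparable problem. Collagen alters light's polarization, making intact tissue look like a gap, and the gap recurs across slices because all use the same detection. In both cases, repeated looks preserve the original fault.

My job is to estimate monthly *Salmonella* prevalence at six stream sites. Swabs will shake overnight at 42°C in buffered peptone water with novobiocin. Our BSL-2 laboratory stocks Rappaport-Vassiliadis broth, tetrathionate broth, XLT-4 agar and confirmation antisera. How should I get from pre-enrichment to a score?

Using both broths is tempting, but each requires growth under strong selection in liquid, so one intolerance could silence both. They would be my two inhibitors, or my two slices. Unlike the scan, this has no established explanation, though stress from life in water is possible. I would undercount, perhaps unevenly across seasons.

Two negative broths can come from a pre-enrichment that yields *Salmonella* when plated directly. I will transfer 1 mL into 10 mL tetrathionate and 0.1 mL into 10 mL Rappaport-Vassiliadis for plating next day, and also streak the pre-enrichment itself onto XLT-4. All plates get 37°C, with readings at 24 and 48 hours. Any confirmed isolate makes the swab positive.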